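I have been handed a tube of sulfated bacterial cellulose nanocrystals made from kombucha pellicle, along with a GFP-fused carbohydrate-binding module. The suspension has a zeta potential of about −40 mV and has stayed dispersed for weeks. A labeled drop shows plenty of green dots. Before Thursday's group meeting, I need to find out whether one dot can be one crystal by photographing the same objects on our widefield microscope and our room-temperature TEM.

The natural first attempt is to photograph a wet grid, let it dry and carry it to the TEM. But evaporating water drags crystals into clumps, however stable they were in the tube, so my map would be useless. Drying first would dim the GFP badly, and starting with electrons would damage the sample.

I need the crystals anchored before either picture. About 1% gelatin does that while keeping them separate, bright and visible in TEM.

I'll label 0.002 mg/mL crystals with 0.05 mg/mL probe for 30 minutes at room temperature, then add an equal mass of 2% gelatin. After 15 minutes at 45 °C, I'll cool the mixture to room temperature, leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot. I'll promptly photograph dots within the openings, noting landmarks. Once dry, the grid goes into the TEM unwashed and unstained.

Evidence for this preparation is limited, so I'll require matching patterns of neighbors before calling any dot a single crystal. I'll also image a gelatin-only blank.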